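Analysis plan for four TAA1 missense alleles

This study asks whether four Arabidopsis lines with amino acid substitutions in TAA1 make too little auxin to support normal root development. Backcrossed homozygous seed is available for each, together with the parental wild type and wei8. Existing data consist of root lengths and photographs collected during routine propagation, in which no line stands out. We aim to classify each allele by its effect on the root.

The propagation data will not be used for classification, because even wei8 can appear normal in routine culture. The primary comparison will use vertical plates given three days of darkness followed by four of continuous light. Under this regime wei8 shows strongly impaired gravitropism and meristem degeneration, while horizontal plates on the same schedule mainly show reduced length.

All six genotypes will be sown in a row on each replicate plate of MS, 1% sucrose and about 1% agar. Seeds will receive three days at 4°C and two hours of light. Plates will then remain upright at about 22°C for all seven days. A light-grown horizontal set will document baseline development.

Roots will be photographed undisturbed. We will measure length and vertical growth index, defined as downward distance from base to tip divided by root length. Confocal images of propidium iodide-stained tips will provide meristem size and the fraction degenerated.

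Controls will be analyzed first. Wild type must grow downward with organized tips, and wei8 must show obvious wandering and degeneration. Because the enhancement is supported mainly by images from a single laboratory, we will estimate its size and penetrance ourselves. If the controls fail to separate, we will treat negatives as uninformative, compare orientations and schedules using the controls, and repeat under the best combination.

Each allele will then be compared with wild type, with plate as a blocking factor. Degeneration will not by itself be taken as evidence of a second mutation. Although familiar from wei8 tar2, it occurs in wei8 alone under these conditions.

An affected line will be called auxin deficient only after rescue or auxin measurement in identically grown roots. Other lines will be reported as having no detected root defect, leaving other tissues and stages open. Every figure will state plate orientation and light history.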